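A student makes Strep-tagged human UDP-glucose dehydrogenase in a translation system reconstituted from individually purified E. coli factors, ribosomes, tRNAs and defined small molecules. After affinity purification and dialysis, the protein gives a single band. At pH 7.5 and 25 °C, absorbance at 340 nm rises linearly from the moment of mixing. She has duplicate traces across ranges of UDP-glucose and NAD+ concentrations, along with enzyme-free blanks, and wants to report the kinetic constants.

**Question 1. When can a pure-looking preparation of this enzyme give misleading constants, and is this such a case?**

The trouble arises when the enzyme is made in living E. coli. There it picks up the metabolite UDP-4-keto-xylose, which stays bound through ordinary purification, produces a lag and raises apparent Km values. Such preparations need an on-column wash with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2. This student's protein was synthesized from purified components, without the metabolism that supplies the inhibitor. Her linear traces agree with that. She can analyze the data she has without further purification.

**Question 2. How should she turn the traces into rates?**

She should first fit a straight line to the early part of each trace, before 10% of the limiting substrate has been consumed, and subtract the slope of the matching blank. Dividing by the path length and by the NADH extinction coefficient, 6,220 per molar per centimeter, gives the rate of NADH formation. Each UDP-glucose oxidized yields two NADH, so she should halve that figure to obtain the rate of product formation. Finally, she should divide by the subunit concentration to express each rate per active site.

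**Question 3. How should she obtain and report the constants?**

For each series, she should confirm that the fixed substrate was near saturation and that the varied concentrations bracket the midpoint. She can then fit v = Vmax[S]^h / (K^h + [S]^h) by nonlinear regression, where K is the half-saturating concentration and h is the Hill coefficient. If h is indistinguishable from one, the Michaelis-Menten equation is sufficient. A value slightly below one for NAD+ is expected, because the inhibitor-free enzyme has mild negative cooperativity. After inspecting the residuals, she should report K, h and maximal turnover with confidence intervals, together with the pH, temperature and fixed substrate concentration.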